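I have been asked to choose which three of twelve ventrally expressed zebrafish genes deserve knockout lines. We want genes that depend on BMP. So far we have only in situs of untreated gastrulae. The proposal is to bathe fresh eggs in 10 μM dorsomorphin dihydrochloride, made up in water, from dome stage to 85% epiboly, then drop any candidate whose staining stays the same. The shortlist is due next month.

My shortlist depends on what unchanged staining means. If inhibition is feeble, I will discard real targets. The proposal leaves the chorions on, and that reportedly makes this treatment far less effective, so I need them off before the drug goes in.

I will dechorionate everything at 3 hours with 0.5 mg/mL pronase, stopping at the first collapsing chorions and washing three times in E3. The embryos will stay submerged over thin agarose. At dome, each batch of 30 gets 5 mL of E3 plus 5 μL of either 10 mM stock or water, followed by dark incubation at 28°C.

Before rejecting any gene, I want to see treated siblings lose ventral cyp26a1 and extend aldh1a2 ventrally. Even then, I expect only moderate dorsalization, so an unchanged candidate might be getting by on residual BMP activity.

Only one laboratory's observation, without numbers, supports the chorion effect. I can leave some spare eggs intact, with and without drug, to see it for myself, but I will rank genes using the dechorionated ones.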